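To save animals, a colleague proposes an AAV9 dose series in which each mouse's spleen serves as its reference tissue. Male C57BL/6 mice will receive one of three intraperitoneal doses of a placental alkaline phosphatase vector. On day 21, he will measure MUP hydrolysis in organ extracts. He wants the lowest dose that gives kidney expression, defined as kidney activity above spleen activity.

This design could pass every dose even if none works. In such mice, kidney reads high without vector, despite L-homoarginine and an hour's heating at 65 °C, whereas spleen has no comparable background. The reference must be kidney from vehicle-injected animals, measured alongside the dose groups. He also needs to retain kidney tissue for reporter staining or mRNA analysis. He should add the vehicle group and select the lowest dose at which kidney activity exceeds that group's and the independent test confirms the reporter.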